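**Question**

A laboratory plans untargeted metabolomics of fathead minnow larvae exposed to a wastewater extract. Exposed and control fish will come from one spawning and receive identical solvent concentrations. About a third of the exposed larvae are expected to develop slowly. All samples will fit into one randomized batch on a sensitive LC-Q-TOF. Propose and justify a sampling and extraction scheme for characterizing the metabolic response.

**Model answer**

The usual worry is that solvent effects will be mistaken for wastewater effects, but both groups receive the same amount.

More important is the variation within the exposed group. Whenever a measurement combines affected and unaffected units, it reports an effect smaller and more widespread than the real one. In tissue genetics, evidence that variants disrupt a protein's binding sites in one cell type can vanish among irrelevant variants from the others.

Here the slow developers may be metabolically distinct while their siblings resemble controls. Homogenizing them together would pull fold changes toward one and sever the connection between chemistry and development.

The default should therefore be one scored larva per replicate, with pools reserved for quality control. In 96–120-hour zebrafish, one larva can produce as many quality-filtered features as ten. That result is not consistent across labs, and is only a possibility for minnows, so begin by comparing one, two and ten larvae. Freeze-dry each sample, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Compare filtered counts and the metabolites of interest, since equal counts need not mean identical compounds. Unless singles clearly fall short, profile 8–12 individuals per condition, including slow and normal developers, and check whether the two separate on a principal component plot.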